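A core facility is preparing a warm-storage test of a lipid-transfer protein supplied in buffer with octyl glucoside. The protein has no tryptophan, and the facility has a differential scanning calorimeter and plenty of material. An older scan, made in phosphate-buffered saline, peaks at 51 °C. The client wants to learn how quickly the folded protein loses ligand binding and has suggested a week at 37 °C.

A calorimeter records the extra heat absorbed as molecules unfold. For two states, let K be the ratio of unfolded to folded protein. At the midpoint Tm, K equals 1. Treating the unfolding enthalpy ΔH as constant gives ln K = −(ΔH/R)(1/T − 1/Tm). The unfolded fraction, K/(1 + K), is therefore

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

where temperatures are in kelvin and R is 8.314 J/mol/K. With an illustrative ΔH of 300,000 J/mol, f is 50% at Tm, 13% five degrees below it and 2% ten degrees below it.

Now suppose detergent binds the hydrophobic surfaces that unfolding exposes. K rises and Tm falls, so a margin counted from the saline scan may vanish. For scale, wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold appears to drop from roughly 49 to 37 °C in 0.75% CHAPS, which puts its hold near 25 °C. The evidence is sparse, other buffer differences may contribute, and detergents stabilise some proteins. The client's shift must be measured.

First, scan the same construct from 20 to 95 °C in the final formulation and in a detergent-free version, using the same heating rate. Subtract a matching buffer blank from each.

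Second, estimate Tm from the first unfolding peak and mark where that peak leaves the baseline.

Third, choose a temperature 10–12 °C below the formulation's Tm, going lower if needed to clear the onset. If unfolding is irreversible, treat the equation as a rough guide.

Finally, withdraw aliquots on days 0, 1, 3 and 7 and compare ligand binding with a −70 °C reference. A prompt decline suggests the hold is too warm. Unchanged binding cannot replace the scan, because cooled samples may refold. Nor can an aggregation check, because function may fade long before aggregates appear.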